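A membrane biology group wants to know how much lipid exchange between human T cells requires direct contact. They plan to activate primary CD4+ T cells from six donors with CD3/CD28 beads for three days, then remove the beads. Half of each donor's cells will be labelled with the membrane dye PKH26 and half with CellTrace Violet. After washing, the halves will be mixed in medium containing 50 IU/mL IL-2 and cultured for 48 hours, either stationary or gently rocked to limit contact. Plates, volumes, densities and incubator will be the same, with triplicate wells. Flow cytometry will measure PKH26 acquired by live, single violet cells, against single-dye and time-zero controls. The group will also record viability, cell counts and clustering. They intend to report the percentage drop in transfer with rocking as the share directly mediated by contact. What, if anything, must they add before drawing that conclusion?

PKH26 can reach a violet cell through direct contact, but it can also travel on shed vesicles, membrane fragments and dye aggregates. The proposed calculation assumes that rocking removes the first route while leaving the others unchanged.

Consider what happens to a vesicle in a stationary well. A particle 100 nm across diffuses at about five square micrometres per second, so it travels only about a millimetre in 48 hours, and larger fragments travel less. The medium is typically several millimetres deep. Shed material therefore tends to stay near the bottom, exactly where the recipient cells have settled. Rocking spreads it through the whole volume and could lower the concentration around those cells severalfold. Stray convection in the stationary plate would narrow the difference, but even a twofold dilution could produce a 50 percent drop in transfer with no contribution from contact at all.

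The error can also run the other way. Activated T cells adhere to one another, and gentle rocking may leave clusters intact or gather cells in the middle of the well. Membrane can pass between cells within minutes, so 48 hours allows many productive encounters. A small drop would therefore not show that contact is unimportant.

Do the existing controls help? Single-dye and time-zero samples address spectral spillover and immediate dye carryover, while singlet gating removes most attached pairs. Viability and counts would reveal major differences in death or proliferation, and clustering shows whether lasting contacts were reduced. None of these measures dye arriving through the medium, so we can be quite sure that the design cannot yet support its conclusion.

Even with that route estimated across a porous insert, the calculation needs equally activated cells in both arms. What keeps them activated after the beads are removed? Added IL-2 helps, but T cells also stimulate their neighbours within the very clusters that rocking is meant to break up. Two days of rocking could thus leave quieter, less adhesive cells that release fewer vesicles and exchange less membrane at each encounter. Similar growth and survival would not exclude this, and since labs differ on how agitation affects activation, it has to be checked directly.

The group should stain for surface CD25 and ICAM-1 at time zero and alongside the 48 hour transfer measurement, then calculate the ratio of rocked to stationary intensity for each donor. Ratios near one would support treating the cells as comparably activated. If the markers fall, they should describe the result as reduced transfer under rocking, reflecting motion, contact and activation together, without assigning that percentage to direct contact.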